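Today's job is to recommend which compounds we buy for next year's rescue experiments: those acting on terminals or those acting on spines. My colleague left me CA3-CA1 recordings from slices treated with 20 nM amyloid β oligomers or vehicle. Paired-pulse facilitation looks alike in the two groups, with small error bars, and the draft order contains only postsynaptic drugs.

Before dropping the presynaptic candidates, I need pHluorin imaging of vesicle fusion in treated and vehicle slices. Release can climb with little oligomer and drop with more, and matching ratios, however precise, cannot establish that it held steady. One unreplicated account is that resting AMPA receptor desensitization conceals a rise.

My secondary test will be cyclothiazide in both arms, alongside drug-free slices followed equally long. Reports conflict over whether desensitization ordinarily reduces facilitation, so I need to see what the blocker itself does here. The order should wait for the images.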